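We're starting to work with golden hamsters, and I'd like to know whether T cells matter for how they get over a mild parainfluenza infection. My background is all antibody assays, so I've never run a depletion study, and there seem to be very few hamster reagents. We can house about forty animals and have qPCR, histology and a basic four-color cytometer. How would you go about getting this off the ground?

I'd start with a depletion pilot in about eight hamsters. Anti-mouse CD4 (GK1.5) and anti-rat CD8β (341) cross-react with hamster cells and can deplete them. Confirm staining on splenocytes, then try roughly 0.5 to 1 mg of each, low endotoxin, intraperitoneally. Check blood on day 2 and spleen and lung on day 7. Bound antibody can mask staining, so confirm with CD3 histology or qPCR.

Use another eight to establish the infection time course. Then compare twelve double-depleted animals with twelve isotype controls, dosing on days -3 and -1 and repeating as the pilot indicates. Weigh daily. Harvest half around normal clearance and half a week later for viral load, histology and antibody, since CD4 depletion also weakens antibody responses.

Two groups suit your numbers but show only the net effect, and losing one subset can be worse than losing both. That varies between models and may not apply in hamsters, so before dismissing T cells, check each antibody alone alongside both and isotype.

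If depletion fails, cyclosporine is a less specific fallback.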